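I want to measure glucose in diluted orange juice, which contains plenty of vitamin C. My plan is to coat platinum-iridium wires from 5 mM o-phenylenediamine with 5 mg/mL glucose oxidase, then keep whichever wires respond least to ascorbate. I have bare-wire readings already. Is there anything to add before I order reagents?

Change the bath first, to 300 mM monomer and 1 mg/mL enzyme, and deposit for 15 minutes at +0.7 V versus saturated calomel. Dilute monomer makes an excellent barrier that can contain almost no working enzyme, however much you dissolve. Your screen would pass wires whose glucose signal is tens of times too small, leaving vitamin C to distort the juice readings. With concentrated monomer, the lower enzyme dose should be enough.

Laboratories disagree about this trend, so make several wires with each recipe and compare them. Fit their glucose calibrations to J = Jmax/(1 + KM/[glucose]), where J is current density. A low plateau, Jmax, suggests poor enzyme loading. Check also that each wire's glucose slope is around 2% of its hydrogen peroxide slope.

Then select by ascorbate current divided by glucose current, taking the lowest value. Measure both at the concentrations expected in your diluted juice, because the ascorbate response is nonlinear and the best recipe at 1 mM may not be best there.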